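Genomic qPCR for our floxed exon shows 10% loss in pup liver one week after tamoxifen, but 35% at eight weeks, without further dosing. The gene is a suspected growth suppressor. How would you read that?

My first reading is that the deleted cells are outgrowing their neighbors, as you'd expect for a growth suppressor. However, three other effects could produce that rise.

The main one is changing cell composition. Young liver still contains blood-forming cells, which disappear, while hepatocytes become polyploid around weaning. With a hepatocyte driver, both increase the share of DNA that comes from targeted cells without any growth advantage. Another is continued recombination, either from lingering tamoxifen or from leaky CreER. Finally, the excised exon can persist as a DNA circle that your qPCR counts as undeleted. Liver growth should dilute those circles, which could raise apparent deletion, though by how much is uncertain. Bear in mind too that 10% loss is only about 0.15 cycles by qPCR, so your starting value is very uncertain.

I'd first rerun the existing DNA by ddPCR, measuring both the exon and the recombined junction with calibrated assays. If the junction fraction stays flat while exon loss rises, suspect circles. Also test eight-week Cre-positive floxed mice that never received tamoxifen. Substantial deletion in those would point to leak.

The decisive experiment is to induce floxed and wild-type mice carrying the same Cre and a reporter, at a dose low enough to give separate clones. Collect about four or five per genotype at one, three and eight weeks, with an EdU pulse two hours before harvest. Larger clones and more EdU in the mutants would support a growth advantage, whereas similar changes in both groups would suggest normal development or continued labeling. Confirm that labeled cells have lost your gene, since reporters often recombine more readily.

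If a reporter cross would take too long, measure the recombined junction in purified hepatocytes over time, or stain for your protein with HNF4α and Ki67 and compare negative patches with their neighbors.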